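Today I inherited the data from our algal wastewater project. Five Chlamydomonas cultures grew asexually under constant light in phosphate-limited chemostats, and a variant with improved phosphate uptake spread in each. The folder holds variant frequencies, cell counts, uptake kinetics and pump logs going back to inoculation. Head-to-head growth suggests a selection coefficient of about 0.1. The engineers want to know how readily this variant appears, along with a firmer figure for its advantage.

My first thought is Wright–Fisher with the right effective population size. But it skips start-up, nutrient dependence and overlapping generations, and can repair the sweep's timing by inflating the rate. Near s = 0.1, I should expect a roughly three- to fivefold excess and intervals that miss the truth. Neither a close fit nor the head-to-head assays would warn me.

So my main job is a vessel simulator containing the ancestor, the uptake variant and other beneficial mutants. Each grows at gᵢ = rᵢS/(S + k), with maximum rate rᵢ, phosphate concentration S and half-saturation constant k. Densities follow dxᵢ/dt = xᵢ(gᵢ − D) at dilution rate D. Phosphate follows dS/dt = D(S₀ − S) − Σxᵢgᵢ/Y, for feed concentration S₀ and yield Y. My generation time is ln(2)/D, and s = ln(2) × (r_variant/r_ancestor − 1).

I'll advance from the inoculum in small time increments with Poisson divisions, washouts and mutations, taking generation zero from the logs.

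Next I'll train a spline-flow neural posterior estimator on 50,000 runs, with both parameters drawn from wide log-uniform priors. Retraining on fresh runs will show whether it is stable. Each culture gets its own fit, trimmed to the first sweep if later reversals distort it. I'll also see how much the answer moves when competing mutants are commoner or fitter.

Then I'll make synthetic chemostat curves at known values near my estimates, fit both models, and tabulate estimated-to-true rate ratios and interval coverage. The fourfold figure has only narrow support, from yeast settings, so our algae need this check.

The engineers will get the chemostat rate, flagged as model-dependent and not directly measured, or the Wright–Fisher rate divided by my ratio. My last resort is an explicitly approximate correction, dividing the estimate by four, the lower bound by five and the upper bound by three.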